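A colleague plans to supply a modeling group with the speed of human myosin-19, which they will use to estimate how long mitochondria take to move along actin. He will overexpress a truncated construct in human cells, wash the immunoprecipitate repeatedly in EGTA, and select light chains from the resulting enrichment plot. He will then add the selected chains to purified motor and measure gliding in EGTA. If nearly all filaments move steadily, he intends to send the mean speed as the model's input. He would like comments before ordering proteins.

As planned, he will send a speed that is far too low. Under these washing conditions the construct enriches the regulatory light chain RLC12B, while calmodulin fails to stand out from the control. Yet calmodulin is what the purified motor needs for full speed in EGTA. His quality check will miss the problem, because added RLC12B makes filaments move steadily with hardly any gain in speed. Since travel time is distance divided by speed, an input near a third of the proper value would make the calculated times about three times as long.

The essential correction is to put 4 µM calmodulin in the EGTA gliding buffer and to withhold extra RLC12B. He should resist the compromise of adding both. At 1 µM, RLC12B reduces the calmodulin-supplemented speed by close to a third, perhaps because it competes for calmodulin's sites.

The earlier stages need revising too. He should begin with two immunoprecipitations, one in 1 mM EGTA and the other in 1 mM calcium, and plot each against a matching control that lacks the IQ motifs. Any chain enriched on either plot remains a candidate. The calcium plot will show calmodulin as well as RLC12B. That better recovery does not justify calcium in the gliding chambers, where it would lower the speed.

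Next, he should produce the heavy chain together with both light chains in insect cells and add calmodulin while purifying it. The assay supplement is still required after this. He can then measure gliding and pass on the mean along with the buffer composition. The modelers should be told that it describes a reconstituted, truncated motor, as the set of chains that myosin-19 carries in tissue has not been settled.

I recommend that he order calmodulin now and release only the speed measured with it as the sole light-chain supplement.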